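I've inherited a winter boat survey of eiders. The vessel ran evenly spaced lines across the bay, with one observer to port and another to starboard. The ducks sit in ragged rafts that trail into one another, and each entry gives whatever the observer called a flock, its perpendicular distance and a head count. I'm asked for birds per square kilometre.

What catches my eye is that the observers chose where each flock ended. A raft the boat passes through may become several entries, while a distant raft becomes one. That would resemble missing small, distant flocks, and a detection function would add ducks already counted, even with flock size as a covariate.

Regrouping can't change the number of ducks, so I'll first plot total birds in equal-width distance bands, beside flock count and mean flock size. I'll bootstrap lines in case one huge raft is masking a decline, and look for signs of birds moving away from the bow.

If bird totals hold steady out to w, I'll treat that range as a strip: density = birds inside/(2wL), with L the distance searched. Resampling lines gives the interval, and narrower strips should agree. If totals drop, I need a tighter strip or a detection function after all.

Even steady totals say nothing about ducks underwater, so I'll label the figure a relative index.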